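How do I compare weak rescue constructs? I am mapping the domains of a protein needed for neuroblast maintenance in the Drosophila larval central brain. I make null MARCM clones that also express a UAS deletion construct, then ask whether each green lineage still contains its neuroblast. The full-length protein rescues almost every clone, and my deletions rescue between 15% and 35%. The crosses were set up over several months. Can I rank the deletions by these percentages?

Confirm that each "rescued" clone has actually lost the wild-type allele. Put a ubiquitous marker that does not depend on GAL4 distal to the FRT on your GAL80 arm, reserve a channel for it, and accept only clones that lack it. Staining for your protein will work only if the antibody misses the constructs.

The reason is that central brain neuroblasts can turn off a perfectly intact tub-GAL80, and their progeny inherit that state. Such lineages express GFP and your construct but retain a good copy of the gene, so they score as rescued. They can amount to roughly one clone in five, enough to make a dead construct look partly active. Rates differ greatly among insertions, and neither brightness nor absent GAL80 RNA will identify the culprits.

With the marker in place, proceed as follows.

1. Use a single GAL4 copy to limit background. An additional GAL80 can reduce it further, provided both copies lie distal to the FRT on one arm.
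2. Leave some siblings from every cross unshocked and count their neuroblast clones per lobe, zeros included. Shocked larvae without FLP are a useful addition, since FLP leakage yields real clones.
3. Run everything, including a no-construct control, with the same GAL80 insertion, age, food, temperature and genetic background.
4. Assign genotypes without knowing the rescue score, calculate rescue among verified clones, and list how many were rejected. Looking healthy is never grounds for rejection.

For old slides, estimate f ≈ b/m from matched background (b) and induced (m) clones per lobe. True rescue is approximately (observed − f × control)/(1 − f), where control is neuroblast retention in wild-type clones. This presumes that heterozygotes are normal and induction does not alter background, so bootstrap over brains and offer it as a sensitivity analysis alongside the raw percentages. A deletion whose apparent rescue is close to f may have no activity at all.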